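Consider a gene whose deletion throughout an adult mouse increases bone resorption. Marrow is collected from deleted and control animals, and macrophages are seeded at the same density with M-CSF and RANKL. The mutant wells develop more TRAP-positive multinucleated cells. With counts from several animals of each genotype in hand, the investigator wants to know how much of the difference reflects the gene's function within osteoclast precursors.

The gene was lost while the cells still lived in the animal. The groups therefore differ both in genotype and in the hormones, cytokines and stroma they have experienced.

Treating these contributions as additive, write the observed difference as G + H, where G is the intrinsic effect and H is history. More mice only sharpen the sum. G could be zero.

To remove H, take macrophages from a floxed CreERt2 mouse never exposed to tamoxifen and divide them. Give half 4-hydroxytamoxifen, initially 300 nM for 72 hours, and half vehicle. Verify deletion by genomic qPCR, then differentiate, including submaximal RANKL. The halves share one past, so their difference is G + T, where T is the drug's own effect. Cre-negative littermate cells handled identically give T. Hence:

G = (treated − vehicle) in Cre-positive cells − (treated − vehicle) in Cre-negative cells.

An estimate matching the original difference supports intrinsic action. A narrow confidence interval around zero favours action in other cells, although G omits roles in earlier progenitors and those requiring signals the dish lacks.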